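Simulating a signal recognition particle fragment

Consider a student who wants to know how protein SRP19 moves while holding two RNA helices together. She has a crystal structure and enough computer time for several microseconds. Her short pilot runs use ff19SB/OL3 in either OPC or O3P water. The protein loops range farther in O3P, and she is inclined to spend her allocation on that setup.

A protein that is coming apart also ranges farther. In polarizable O3P, a complex described by ff19SB/OL3 can lose protein structure in a few hundred nanoseconds, typically beginning at long loops, chain ends and metal sites. The evidence comes from few complexes, and the cause is unproven, so she should examine her own.

She first plots separate RMSD distributions for protein and RNA. A narrow protein peak that has shifted may indicate relaxation, whereas a high, wide distribution suggests damage. Next she locates the largest residue fluctuations and watches those segments for lost packing and secondary structure.

Her allocation belongs with fixed-charge water, using enhanced sampling if she needs more conformations. Yet a calm OPC pilot offers no guarantee. Over microseconds, OPC can open intricate RNA folds and, on slimmer evidence, a binding interface. She should run about four 500 ns replicas in OPC and a matched set with ff14SB/OL3 in SPC/E, then extend both. Throughout, she should follow the protein-RNA contacts and the tertiary contacts joining the helices, distrusting any opening seen in only one model.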